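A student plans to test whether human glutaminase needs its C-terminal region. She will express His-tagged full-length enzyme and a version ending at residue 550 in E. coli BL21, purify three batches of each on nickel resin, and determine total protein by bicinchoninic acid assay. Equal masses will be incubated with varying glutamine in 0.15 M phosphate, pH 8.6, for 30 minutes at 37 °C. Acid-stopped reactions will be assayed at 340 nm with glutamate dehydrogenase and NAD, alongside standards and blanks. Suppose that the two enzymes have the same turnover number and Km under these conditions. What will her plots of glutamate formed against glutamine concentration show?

Glutamate dehydrogenase converts the glutamate to 2-oxoglutarate and generates NADH, so the blank-corrected absorbance at 340 nm, read against standards, gives the glutamate formed. Provided that only a small fraction of the glutamine is consumed, this approximates the initial rate, which depends on turnover number, Km and the number of active sites present.

The first two are the same, leaving the amount of enzyme. Could she add so little truncated enzyme that it looks inactive? The bicinchoninic acid assay counts contaminants too, but they would have to make up most of that preparation. Ending at residue 550 preserves the catalytic domain, nothing suggests such poor purification, and matching protein mass compensates for a lower yield. Ordinary differences in purity would only shift the curve's height modestly.

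Equal masses actually supply slightly more molecules of the shorter protein. Taking the 669-residue kidney-type enzyme as full length, the ratio is roughly 669/550, or 1.2, and it is nearer 1.1 for the shorter GAC isoform.

Her plots will therefore show two very similar saturating curves, rising almost linearly at low glutamine and reaching half their maximum at the same concentration. At comparable purity, the truncated enzyme's curve will be roughly 10–20% higher, and the two will coincide within error when expressed per mole of enzyme, showing that the C-terminal region is dispensable for catalysis under these conditions.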